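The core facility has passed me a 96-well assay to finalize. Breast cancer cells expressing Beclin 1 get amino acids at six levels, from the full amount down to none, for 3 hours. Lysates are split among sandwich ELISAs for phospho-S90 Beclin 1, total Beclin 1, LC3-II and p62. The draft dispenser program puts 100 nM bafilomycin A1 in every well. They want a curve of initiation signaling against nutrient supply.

Each well's phospho-S90 signal comes from all the stresses its cells experienced, and here that includes bafilomycin. This dose can induce phosphorylation with nutrients plentiful, which would lift the fully fed end and could flatten my curve. Giving it to every well won't reliably cancel it.

So I'll duplicate all six levels with vehicle and draw the curve from those wells. With P as phospho-S90 over total Beclin 1, each point is P(level)/P(full amino acids). Drug over vehicle at full amino acids gives me the inhibitor's own effect, whose size is too poorly documented to guess. If it competes with complete withdrawal, I'll pilot shorter pulses that still build up LC3-II.

Spare fed wells will get 5 mM N-acetylcysteine 1 hour ahead of drug or vehicle. If that prevents the rise, it backs the provisional explanation, reactive oxygen species. Those wells stay off the curve. S90A lysate can check a questionable signal.

At each level, I'll calculate flux as protein-normalized LC3-II in drug minus vehicle, then see whether p62 loss in vehicle agrees.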